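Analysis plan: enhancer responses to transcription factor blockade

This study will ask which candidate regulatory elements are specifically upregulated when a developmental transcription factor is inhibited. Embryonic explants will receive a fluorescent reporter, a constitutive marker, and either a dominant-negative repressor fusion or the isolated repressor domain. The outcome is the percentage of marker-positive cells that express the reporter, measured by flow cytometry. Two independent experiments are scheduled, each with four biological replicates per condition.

The usual first choice would be to accept every significant increase over the repressor-only control. That overcalls, because the fusion can elevate unrelated enhancers severalfold without visibly affecting an enhancerless reporter. We will therefore measure this background under both effectors using a same-backbone enhancer that gives countable signal and belongs to an unrelated cell type not controlled by the factor. Specificity will be calculated as the candidate's fold change divided by this enhancer's fold change. A positive call requires a significant increase and a multiplicity-adjusted confidence interval for that quotient entirely above 1 in each experiment.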